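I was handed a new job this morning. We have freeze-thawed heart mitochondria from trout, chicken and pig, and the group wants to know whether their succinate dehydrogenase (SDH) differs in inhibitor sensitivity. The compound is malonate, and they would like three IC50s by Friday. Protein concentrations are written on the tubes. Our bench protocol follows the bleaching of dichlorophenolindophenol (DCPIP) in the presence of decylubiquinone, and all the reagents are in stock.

An IC50 rises with the concentration of any substrate that competes for the inhibitor's site. That would worry me with a carboxamide fungicide, which binds where quinone does. Decylubiquinone would make it look weaker, so I would follow succinate:cytochrome c reductase on the membrane's own quinone and check complex III with glycerol-3-phosphate.

But I have malonate, which occupies the succinate site. Decylubiquinone does not compete there, so the bench protocol is suitable and I will use it.

1. I will prepare 25 mM phosphate at pH 7.5 with 10 mM succinate, 0.3 mM cyanide, 3 µM rotenone, 1 µM antimycin and 80 µM DCPIP. Succinate is the competitor here, so one master mix will serve all three species.

2. I will measure each preparation without inhibitor and dilute it to give a similar, linear rate. The protein values only provide a first guess.

3. I will preincubate the membranes in the mixture for ten minutes to activate SDH, using one temperature throughout.

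4. I will add neutralized malonate from about 1 µM to 20 mM, with buffer alone as the vehicle control, and widen the range if the curve is incomplete.

5. I will start with 50 µM decylubiquinone and record the initial fall in absorbance at 600 nm. From each rate I will subtract a blank containing 20 mM malonate and no succinate.

6. I will fit v/v0 = 1/(1 + ([I]/IC50)^h), where v0 is the uninhibited rate, [I] is the malonate concentration and h is the slope. Repeating this on independent preparations will show whether species differences exceed ordinary scatter.

On Friday I will report the three DCPIP IC50s with their confidence intervals. I will state the succinate concentration beside them, since the values depend on it and are not binding constants.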